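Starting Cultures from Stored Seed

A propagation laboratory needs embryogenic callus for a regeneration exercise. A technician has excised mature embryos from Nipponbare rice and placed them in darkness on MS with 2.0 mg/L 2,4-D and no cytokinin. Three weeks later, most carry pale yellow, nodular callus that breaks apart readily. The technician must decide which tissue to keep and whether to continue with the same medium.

The choice depends on the species. Mature Catalpa bungei embryos tend to form brown, dying callus on 2,4-D with little cytokinin, which is why they are started on medium rich in benzyladenine and selected for compact green tissue. These embryos are rice, for which 2,4-D is the established inducer, and their callus looks as it should. The technician should therefore proceed as usual. Select the pale yellow nodules, discard watery or brown portions, and subculture on the same medium every two to three weeks until there is enough for regeneration.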